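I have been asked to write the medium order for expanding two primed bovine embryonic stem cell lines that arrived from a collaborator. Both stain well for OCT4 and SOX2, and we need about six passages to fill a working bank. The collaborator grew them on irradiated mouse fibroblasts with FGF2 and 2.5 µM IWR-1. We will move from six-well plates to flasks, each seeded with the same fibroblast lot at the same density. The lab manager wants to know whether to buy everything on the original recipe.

I would question IWR-1 if these cells were leaving their feeders, since it appears to counter feeder-derived WNT. On vitronectin with FGF2 and Activin A, bovine cells can keep OCT4 and SOX2 without it for at least four passages, although labs' results are mixed and anyone trying that should check their own lines. But our flasks contain the same fibroblasts at the same density, so the reason for the inhibitor stands. Omitting it would probably cost us both markers within four to five passages. I will order the full recipe and stain before banking, as usual.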